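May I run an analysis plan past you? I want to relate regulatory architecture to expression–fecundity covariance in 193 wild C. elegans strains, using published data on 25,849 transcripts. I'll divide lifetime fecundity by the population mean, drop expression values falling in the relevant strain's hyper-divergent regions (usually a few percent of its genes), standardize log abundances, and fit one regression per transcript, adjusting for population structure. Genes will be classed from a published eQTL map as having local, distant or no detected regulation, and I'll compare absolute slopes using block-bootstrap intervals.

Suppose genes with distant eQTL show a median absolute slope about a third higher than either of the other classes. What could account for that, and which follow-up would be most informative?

Distant eQTL often cluster in hotspots, where one locus influences many transcripts. If a few such loci also affect growth, developmental timing or germline activity, all their targets will covary with fecundity, even if none individually affects it. Local variants more often change one gene with little physiological consequence, while genes without detected eQTL tend to have a larger share of measurement noise, which flattens standardized slopes. Adjusting for overall population structure does not remove individual hotspot effects.

Could masking inflate absolute slopes by leaving some genes with fewer strains? Sampling error scales roughly as one over the square root of sample size, so losing 5% of strains adds only about 3%. Even for pure noise, a one-third increase would require the typical distant-eQTL gene to fall from 193 strains to about 110. Masking a few percent of values can do that to only a small minority of genes, with no strong reason for them to dominate the distant class, so it is not a credible explanation for the median difference.

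The likeliest account is shared regulation by a few loci tied to reproductive physiology. The most informative follow-up is to group distant-eQTL genes by regulatory locus, test each hotspot's genotype against fecundity, and refit the slopes conditional on those genotypes. If the excess disappears, a few hotspots explain it. If it persists across independent loci, it is a broader feature of distantly regulated genes.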